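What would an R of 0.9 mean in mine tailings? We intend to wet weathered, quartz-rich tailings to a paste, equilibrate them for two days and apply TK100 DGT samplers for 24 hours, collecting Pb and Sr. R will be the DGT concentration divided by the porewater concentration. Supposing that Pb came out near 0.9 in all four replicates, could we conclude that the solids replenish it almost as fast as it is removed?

Best answer: That reading requires a sampler that only removes metal, and yours works by exchange. Whenever a probe adds something to its surroundings, part of the response may be a reaction to the addition. Replicates won't reveal this, because each probe adds the same thing.

Here the addition is protons, released by the acidic extractant in TK100. Quartz offers little buffering, so the paste at the window could turn more acidic and shed Pb that would otherwise stay sorbed. You might then report rapid natural resupply that the device had created.

In contaminated soils, TK100 gives Pb concentrations and R values roughly three to ten times those from Chelex, probably through such acidification. I would suspect the same in tailings, though the size could differ. Staying below 1 doesn't clear your result, since a native value of 0.2 can be inflated severalfold without crossing that line.

On its own, then, 0.9 would be only an upper bound. Put Chelex samplers on the same paste, with the same moisture, temperature and duration, and judge Pb resupply from those. Agreement would support your conclusion, whereas a Chelex value near 0.2 would mean limited resupply. Keep TK100 for the Sr.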